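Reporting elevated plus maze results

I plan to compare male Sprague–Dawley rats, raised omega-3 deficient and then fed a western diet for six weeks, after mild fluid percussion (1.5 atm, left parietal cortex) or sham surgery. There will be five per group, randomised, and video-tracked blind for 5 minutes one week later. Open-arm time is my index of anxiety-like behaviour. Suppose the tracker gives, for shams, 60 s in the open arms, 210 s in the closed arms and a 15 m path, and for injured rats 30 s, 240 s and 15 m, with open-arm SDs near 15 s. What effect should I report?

The maze sets exploration against avoidance of exposed spaces, so reduced open-arm time indicates anxiety-like behaviour provided the rats move normally. Could injury or diet simply have made them sluggish? Both groups share the diet and travelled 15 m, so reduced movement does not explain the difference. Centre time is also equal, at 30 s.

Report that injury increased anxiety-like behaviour at one week in rats on this diet, halving open-arm time from 60 to 30 s (20% to 10% of the test) without changing distance travelled. With five per group and SDs near 15 s, the 30 s reduction has a 95% confidence interval of roughly 8–52 s (t(8) ≈ 3.2, p ≈ 0.013).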